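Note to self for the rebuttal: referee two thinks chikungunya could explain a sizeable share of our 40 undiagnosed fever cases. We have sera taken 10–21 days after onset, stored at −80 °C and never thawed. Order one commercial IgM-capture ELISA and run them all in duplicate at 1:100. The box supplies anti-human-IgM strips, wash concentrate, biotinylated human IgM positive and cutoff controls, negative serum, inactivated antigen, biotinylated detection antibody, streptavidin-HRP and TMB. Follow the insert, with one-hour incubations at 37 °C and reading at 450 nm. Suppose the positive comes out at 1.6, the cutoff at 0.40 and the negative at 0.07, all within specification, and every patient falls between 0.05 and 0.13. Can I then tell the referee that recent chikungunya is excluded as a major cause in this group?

Let's start with whether these patients should have detectable IgM. Sampling in the first few days could miss it, as could sampling many months later, but 10 to 21 days is a good window. Unthawed storage at −80 °C preserves it. A 1:100 dilution is typical, and because a capture assay washes away serum before antigen is added, competing IgG is not much of a concern.

Next we ask what the controls prove. A patient's well turns yellow only if captured IgM binds the viral antigen, the biotinylated detection antibody binds that antigen, and streptavidin-HRP binds the biotin. But our positive and cutoff controls are themselves biotinylated IgM. They can stick to the strip and recruit streptavidin-HRP directly. Their readings of 1.6 and 0.40 therefore vouch for capture, conjugate and substrate, and we could get those values even if the antigen had degraded or the detection antibody had been left out.

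Do the patient readings help? Values of 0.05 to 0.13 around a negative of 0.07 are what we would expect from forty uninfected people, but also from a failed antigen or detection step. Duplicates would agree in either case. We have no evidence that a reagent has failed, but nothing on this plate shows that it can detect chikungunya antibody, and our whole argument rests on that.

So I am confident that we cannot make the claim from this plate alone. We should include a confirmed chikungunya IgM-positive patient serum, unlabelled and preferably of modest titre, at 1:100 alongside our samples with the same reagents. If it reads positive and all forty remain negative, we can tell the referee that recent chikungunya is not a major cause, with zero of forty giving a one-sided 95% upper bound of about 7% on seropositivity.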